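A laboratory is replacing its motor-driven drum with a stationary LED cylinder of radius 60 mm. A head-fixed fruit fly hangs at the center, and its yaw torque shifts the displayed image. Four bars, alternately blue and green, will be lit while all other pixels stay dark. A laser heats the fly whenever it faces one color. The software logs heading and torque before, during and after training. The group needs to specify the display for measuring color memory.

The specification follows from how a memory score arises.

1. During training, a fly can stay safe just by turning when it feels heat. Memory must therefore be scored with the laser off, as PI = (safe time − punished time)/total time.

2. That score depends on where the image falls on the retina. Against black, bars at or below eye level can give almost no memory despite normal discrimination and heat avoidance. The mechanism is unknown. Unlit pixels make a black background, so the middle rows are a poor default. Center the bars about 20° above the eye's equator.

3. Make the bars 40° wide and 20° high, with centers 90° apart. Their edges then lie at elevations of +10° and +30°.

4. The eye, the wall at eye level and a pixel above it form a right triangle, so height = R × tan(elevation). With R = 60 mm, light the rows from 10.6 to 34.6 mm above the eye.

5. The retina turns with the head, so frontal retinal elevation is approximately pattern elevation minus upward head pitch. A head glued 20° up cancels the whole offset. Level each head under a scaled eyepiece, with the clamp oriented as in the rig. Tilting heads down cannot fully replace raising the bars, because lateral images barely move.

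6. These angles rest on one strain and one apparatus, so check them here. Pilot centers from −20° to +30° in 10° steps with separate flies, compare heat-off PI by a Kruskal-Wallis test, and confirm the choice in fresh flies.

If memory stays weak, recheck the geometry. Then Fourier-transform the pretraining heading histogram and calculate 2 × A180/(A120 + A72), where A is the amplitude at each angular period. Values near one suggest no spontaneous preference. Also low-pass filter training torque at 6 Hz, count spikes more than three standard deviations from zero, and calculate (punished spike rate − safe spike rate)/overall rate. On black, this index tends to peak where memory does.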